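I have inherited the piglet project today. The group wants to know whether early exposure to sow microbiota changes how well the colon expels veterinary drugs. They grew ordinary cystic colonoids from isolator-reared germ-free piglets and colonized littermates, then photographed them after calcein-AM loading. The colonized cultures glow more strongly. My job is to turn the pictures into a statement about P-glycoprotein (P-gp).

I need to ask what makes the glow. Esterases do, and microbes can raise carboxylesterases sharply while also raising P-gp. These brighter colonoids could be pumping harder. Their apical surfaces face inward too, so expelled dye remains in the picture. I cannot even assign a direction.

I don't know that induction occurs in these piglet cultures, so I'll compare hydrolysis in lysates. For efflux, I'll grow tight monolayers from each piglet and use digoxin, which needs no activation. I'll divide secretory by absorptive permeability and compare how far tariquidar lowers that ratio.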